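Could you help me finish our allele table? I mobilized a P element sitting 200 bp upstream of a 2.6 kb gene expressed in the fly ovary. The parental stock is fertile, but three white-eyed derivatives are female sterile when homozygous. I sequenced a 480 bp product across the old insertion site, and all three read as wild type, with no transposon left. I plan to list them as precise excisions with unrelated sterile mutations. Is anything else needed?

That entry could mislabel three real alleles. An excision line with a clean insertion site can carry an indel of a few bases 1–2 kb away, beyond your 480 bp read. Using homozygous DNA, amplify overlapping fragments covering the whole gene, its promoter and at least 2 kb on each side of the site. Sequence them all, even those of normal size, alongside the parental stock and background strain. Confirm mutant-specific changes by independent PCR and treat them as candidates. How often this happens is unknown, so keep the lines and list their cause as undetermined.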